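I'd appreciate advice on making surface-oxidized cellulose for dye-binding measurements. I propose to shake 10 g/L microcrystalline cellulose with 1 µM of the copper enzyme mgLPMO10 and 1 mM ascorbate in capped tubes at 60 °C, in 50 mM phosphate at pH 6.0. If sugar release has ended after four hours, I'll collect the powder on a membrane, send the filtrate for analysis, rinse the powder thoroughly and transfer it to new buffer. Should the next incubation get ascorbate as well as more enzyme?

Yes, it should get both. The time to leave ascorbate out is when you are reviving this mgLPMO10 reaction at its first stall, in the solution it began in. That solution still holds enough reducing power, and active enzyme is the missing part. In that setting, a further dose of ascorbate actually reduces what the new enzyme produces.

Your original solution will be going off for analysis, and the rinse will clear what clings to the powder. No reductant will reach the second incubation. Whatever ended the first round, the incoming enzyme will need something to reduce its copper before it can oxidize the cellulose.

Suspend the rinsed powder at roughly 10 g/L in your pH 6.0 phosphate, breaking up any cake from the membrane. Make up a fresh ascorbate solution, since it oxidizes on standing. Then put in 1 µM copper-loaded mgLPMO10, start the reaction with 1 mM ascorbate, and shake the capped tubes at 60 °C just as you did for the first round.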